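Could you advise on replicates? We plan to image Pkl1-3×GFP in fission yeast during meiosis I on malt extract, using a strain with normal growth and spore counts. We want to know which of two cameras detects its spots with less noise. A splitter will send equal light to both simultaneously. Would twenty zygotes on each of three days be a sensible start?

A tagged motor vouched for by growth and spores makes me pause, since added bulk can impair a protein in ways those tests miss. In meiosis I, this fusion gives a longer metaphase, a shorter metaphase spindle and anaphase protrusions. That misleads whenever the tagged cells are taken to represent native behaviour.

Your comparison, though, is between detectors viewing the same spot at the same instant. However abnormal the spindle, both receive the same image, so the defect cannot decide the winner.

Go ahead with this strain and schedule. Match the exposures, calculate signal-to-noise over the same specimen area, and analyse the paired differences, checking that they agree across days.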